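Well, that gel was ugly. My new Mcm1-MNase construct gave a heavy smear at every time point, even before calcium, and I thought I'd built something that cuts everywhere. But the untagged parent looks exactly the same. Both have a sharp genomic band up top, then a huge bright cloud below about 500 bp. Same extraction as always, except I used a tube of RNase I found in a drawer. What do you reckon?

I reckon that cloud is RNA and the drawer RNase is dead, too dilute or not RNase A. It appears in the untagged parent and without calcium, and your genomic band is still sharp, so nothing here suggests your construct cuts everywhere.

You can check and probably rescue the samples today:

1. Take two aliquots each of the parent, your zero point and your longest digest.
2. Add trusted DNase-free RNase A to one of each pair at about 0.1 to 0.2 mg/mL, and incubate them all at 37°C for 30 to 60 minutes.
3. Run them side by side on a 1.5% agarose gel. If the cloud disappears with RNase, you have your answer.
4. Treat the remaining samples, then phenol-chloroform extract and ethanol precipitate with glycogen, which keeps the small fragments you want.
5. Requantify with a double-stranded DNA dye assay such as Qubit, since RNA will have inflated any NanoDrop readings.

With the RNA gone, the parent and zero point should show mostly intact DNA, while the Mcm1 lanes should develop a smear with time in calcium. It may be faint, and early points can look uncut yet make good libraries. If you originally loaded by absorbance, load more this time before judging the digest.

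If the cloud only shrinks, repeat the treatment after a cleanup, because leftover SDS or proteinase K can knock out even good RNase. If it survives that but disappears with DNase, it is degraded DNA, and I'd suspect DNase contamination in the drawer tube. In that less likely case, repeat the prep with fresh reagents.

Either way, bin the mystery tube and keep the strain.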